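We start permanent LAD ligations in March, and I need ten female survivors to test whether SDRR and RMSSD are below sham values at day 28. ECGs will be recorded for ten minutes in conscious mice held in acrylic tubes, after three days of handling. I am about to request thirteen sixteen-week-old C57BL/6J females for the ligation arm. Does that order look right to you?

I would request about twenty B6129SF1/J females for ligation, since roughly half may die, plus matching shams. Tube-restrained C57BL/6 mice have such steady heartbeats that infarction scarcely reduces your endpoints. These C57BL/6 × 129 hybrids have triple or quadruple the starting variability, and infarction can remove 60–80% of it. Not every laboratory finds the same pattern, so verify the baseline advantage before March against a few C57BL/6 mice, using your tubes and handling schedule. Use that pilot to check whether ten survivors would also reveal a smaller decline.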